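# Sorting cDC2s from mouse FLT3L marrow cultures

**What goes wrong with the usual gate?**

In C57BL/6 marrow cultured with FLT3L for about nine days, about half of the MHCII-high cDC2 gate is CD115+ CX3CR1+ CD83−. These double-positive cells take up more ovalbumin and beads than double-negative (CD115− CX3CR1−) cDC2s but prime naive T cells poorly. Bulk assays can therefore credit cDC2s with another population's uptake.

The gate includes DC-lineage precursors that already express high MHCII and Zbtb46, so neither marker establishes purity. Although the double-positive cells express macrophage genes, they arise from pre-cDCs and common DC progenitors, not monocytes. Some acquire the cDC2 phenotype after about four more days with FLT3L and filler marrow. Their poor survival with T cells may partly explain their weak priming.

**How should I sort?**

Harvest on day 8–10. At 4°C, block Fc receptors for 20 minutes and stain for 30, including CD115, CX3CR1 and CD83. Gate live CD11c+ B220− MHCII-high CD24-low/negative CD172α+ cells, using fluorescence-minus-one controls for the added markers.

Collecting the CD115− CX3CR1− fraction is a workable way to obtain cDC2s that prime CD4 cells well, though its advantage over the unsplit gate isn't established.

When maturity or CD8 priming matters, split this fraction by CD83. Mature CD83+ cells prime CD8 cells far better than immature CD83− cells. Selecting "immature cDC2s" by CD83 alone also collects the double-positive cells.

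Measure subset frequencies in every condition. Eighteen hours with LPS, CpG or poly(I:C) sharply reduces the double-positive population, so treatment effects may reflect changed composition.

**Where does this apply?**

The pattern is known from one laboratory's cultures, using in-house FLT3L at a nominal 10 µg/mL, far above usual commercial doses. It isn't established for other FLT3L sources or doses, mouse tissues or human cells.

The cDC1 gate is already double-negative, and the CD11c+ CD11b-intermediate MHCII-high gate of GM-CSF cultures contains almost entirely mature DCs, so neither needs this split.

**Does my culture need the extra gate?**

Stain one unstimulated day 8–9 culture. If double-positive cells are plentiful, separate them and compare their OT-II priming and survival with double-negative and unsplit cells. If they are scarce, confirm that the antibodies stain fresh marrow monocytes, then keep the usual gate.

For priming, pulse with 100 µg/mL ovalbumin for 30 minutes at 37°C, wash, sort, and titrate against 25,000 labelled naive T cells for three to five days.

If you cannot run the check, sort CD115− CX3CR1− cells. If you lack those antibodies, report your population as "cDC2-gated cells".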